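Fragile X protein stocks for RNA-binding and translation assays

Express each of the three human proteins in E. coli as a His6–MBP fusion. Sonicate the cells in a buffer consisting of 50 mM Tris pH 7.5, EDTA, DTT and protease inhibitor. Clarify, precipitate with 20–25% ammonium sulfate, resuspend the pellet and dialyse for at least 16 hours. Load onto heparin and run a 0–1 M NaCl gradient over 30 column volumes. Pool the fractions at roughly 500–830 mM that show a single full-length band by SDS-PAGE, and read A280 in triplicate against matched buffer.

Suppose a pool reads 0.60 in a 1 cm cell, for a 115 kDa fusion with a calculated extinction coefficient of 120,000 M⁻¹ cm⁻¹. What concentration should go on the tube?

Let's start with what a calculated extinction coefficient assumes: that the protein's own residues account for the absorbance. These proteins bind RNA, and SDS-PAGE with a protein stain would miss any carried along. Roughly 1% RNA by mass would inflate A280 by about 10%, so we should ask whether it survives purification.

Some could accompany the ammonium sulfate pellet. But heparin competes for nucleic acid binding surfaces, free RNA is repelled by the resin, and a long gradient reaching 500–830 mM salt weakens remaining complexes. We therefore expect little in this pool. We can confirm that in the same cuvette: A260/A280 should be around 0.6, whereas a value approaching 0.8 or higher would call for a protein-specific assay.

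Could oxidised DTT or scattering contribute? Matched buffer largely removes the former, and a clear solution in high salt should scatter little compared with a reading of 0.60.

So we divide 0.60 by 120,000 M⁻¹ cm⁻¹ and the 1 cm path, giving 5.0 × 10⁻⁶ M. We label the tube 5.0 μM His6–MBP fusion, expressed as monomer, which at 115 kDa is about 0.58 mg/mL.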